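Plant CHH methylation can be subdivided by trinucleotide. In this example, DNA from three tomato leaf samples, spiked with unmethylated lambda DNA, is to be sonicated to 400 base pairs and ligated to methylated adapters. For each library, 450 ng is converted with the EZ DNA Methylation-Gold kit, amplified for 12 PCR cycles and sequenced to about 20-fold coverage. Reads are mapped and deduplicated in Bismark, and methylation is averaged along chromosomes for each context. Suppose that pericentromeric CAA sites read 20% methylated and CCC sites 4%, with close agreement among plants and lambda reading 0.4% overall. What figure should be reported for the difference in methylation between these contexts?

Report a difference of about 16 percentage points, with pericentromeric CAA sites roughly five times as methylated as CCC sites.

Incomplete bisulfite conversion is worth considering because an unconverted cytosine reads as methylated. The lambda control puts this background at 0.4%, only a tenth of even the lower reading. Correcting for it gives (20 − 0.4)/0.996, or about 19.7%, for CAA and (4 − 0.4)/0.996, or about 3.6%, for CCC. The gap is essentially unchanged. To explain it, conversion would have to fail at about one in six CAA sites, which alone would push the overall lambda reading to roughly 1%, well above that observed.

Both contexts are measured in the same libraries, and averaging over very many sites at 20-fold coverage leaves little sampling error. The three plants agree closely, and the direction fits the known preference of plant heterochromatic CHH methylation for CAA and CTA. The result can be given as 20% versus 4%, with the between-plant spread and a conversion efficiency of 99.6%.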